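What does a negative result actually cover? Today I read that vesicles from mouse B cells show different surface markers depending on the culture stimulus, for reasons unknown. With interleukin-4 alone, CD9 is dependable but CD63 isn't, so a CD63 blot can suggest that there are no vesicles.

Then I read about counting microglia, the brain's immune cells, in mixed rat cultures. The stain IB4 picks out round ones and can miss branched ones, which an Iba1 antibody reveals. The mechanisms needn't be related, but both times one subtype gets mistaken for the whole.

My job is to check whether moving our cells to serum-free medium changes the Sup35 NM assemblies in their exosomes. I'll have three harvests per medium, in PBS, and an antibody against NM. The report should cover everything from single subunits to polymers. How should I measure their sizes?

With so many subtypes to cover, I must ask what each method leaves out, because that will look like nothing at all. My habitual choice, semi-denaturing agarose electrophoresis (SDD-AGE), would be my IB4 or CD63. It displays long SDS-resistant polymers but loses or blurs small oligomers, and I might wrongly pronounce the switch harmless.

Exosomes that agree on that gel can differ markedly in oligomers. Swapping antibodies won't help me, since the loss happens before probing. I'll match samples for NM and cross-link them intact, with 0.005% glutaraldehyde at 37°C for 15 minutes. Tris quenching comes next, and only then detergent, SDS-PAGE and a blot that includes the top of the gel. For each medium I'll include exosomes with only soluble NM, because cross-linking can smear those while leaving their lysate monomeric.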